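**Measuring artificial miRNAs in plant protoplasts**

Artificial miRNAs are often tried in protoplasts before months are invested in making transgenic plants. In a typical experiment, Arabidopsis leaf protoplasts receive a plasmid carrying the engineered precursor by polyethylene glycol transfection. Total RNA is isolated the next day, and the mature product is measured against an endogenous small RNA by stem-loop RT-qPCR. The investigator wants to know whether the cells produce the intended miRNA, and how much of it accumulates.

Amplification alone does not establish production, because the introduced DNA can itself generate signal. It accompanies RNA through both phenol and column purification, and reverse transcriptase probably copies it. Consequently, neither a hydrolysis probe nor a negative no-RT reaction guarantees that the template was RNA.

The remedy is digestion before cDNA synthesis. A 20 µL reaction holds 5 µg RNA, 2 µL of 10× buffer, 4 units of RNase-free DNase I and 40 units of RNase inhibitor. One hour at 37°C is followed by addition of EDTA to 5 mM, 10 minutes at 75°C and chilling. The RNA is measured again, and 10 ng is reverse transcribed.

Interference is assessed with a parallel aliquot lacking only the DNase. If ΔCt is the target Ct minus the reference Ct, inflation approximates 2^(ΔCt treated − ΔCt mock). A three-cycle shift thus means an eightfold overestimate.

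Few assays have been characterized in this respect, so each new design needs checking. Plasmid alone, processed both ways, reveals whether the assay responds to DNA and whether digestion succeeds.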